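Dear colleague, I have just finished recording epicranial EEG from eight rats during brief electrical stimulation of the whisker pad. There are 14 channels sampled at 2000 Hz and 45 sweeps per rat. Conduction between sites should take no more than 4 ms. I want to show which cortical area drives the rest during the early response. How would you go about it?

Rapidly sampled sweeps need many lags, each inviting false connections. A General Linear Kalman Filter fitted to all sweeps jointly, with ordinary adaptation constants, can therefore miss your driver while fitting superbly.

Run it on each sweep alone, using eight lags and both constants at 0.02. Compute squared partial directed coherence, normalized by each receiver's inputs, average across sweeps, and rank channels by summed outflow. Peaks will come somewhat late. Joint fitting would require downsampling or far smaller constants. These settings are provisional, so check that nearby values preserve your ranking.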